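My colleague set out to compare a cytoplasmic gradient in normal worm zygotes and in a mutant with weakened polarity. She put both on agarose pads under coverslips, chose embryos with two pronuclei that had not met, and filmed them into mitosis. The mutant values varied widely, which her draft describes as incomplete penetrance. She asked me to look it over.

Weakly polarizing zygotes can give variable gradients if compressed while establishing polarity, even when identically mounted controls look fine. Her two-pronuclei criterion admits embryos that young, so the scatter may partly reflect mounting. She should let embryos polarize in the mother, stage them immediately after lowering the coverslip, and keep only those already at pronuclear migration or beyond, in every genotype. Younger ones must be rejected, never left to catch up. Support comes from just one par-1 mutant, so she should compare early and late mounts at one measurement stage before claiming incomplete penetrance.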